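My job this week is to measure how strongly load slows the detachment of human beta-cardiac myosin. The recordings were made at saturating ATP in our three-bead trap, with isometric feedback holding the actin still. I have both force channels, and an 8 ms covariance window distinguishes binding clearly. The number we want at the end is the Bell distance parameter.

The natural first move is to detect events peak to peak and throw out short ones. But under feedback, covariance can momentarily reach the unbound peak mid-attachment. I'd be fitting fragments, inflating the slow, high-load rates and shrinking the distance parameter.

Instead, I'll start by bridging each gap that both lasts under 16 ms, two windows, and shows no return of motor-bead force to baseline. Requiring both protects real quick rebindings. Filtering and measurement come afterward. Since that limit isn't a tested optimum, I'll vary it and watch the fit.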